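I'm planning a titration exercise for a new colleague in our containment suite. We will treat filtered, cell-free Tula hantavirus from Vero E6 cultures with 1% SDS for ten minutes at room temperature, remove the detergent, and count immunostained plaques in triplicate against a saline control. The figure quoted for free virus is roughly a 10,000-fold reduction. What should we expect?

With any borrowed kill figure, I first ask whether it came from cleaner material than the sample, since an organism's surroundings can protect it. For hantavirus, the discrepancy appears with infected cells. Monolayers stay infectious after 30 minutes in unheated 1% SDS, although milder 0.5% NP-40 leaves nothing detectable. Thick lysate or too little detergent per cell might be responsible.

Your filtered sample has no cells, so you are applying a free-virus figure to free virus. Expect a drop of about 10,000-fold or more, and run the exercise as written. If no plaques appear, report the log reduction as at least log10(control titre / detection limit).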